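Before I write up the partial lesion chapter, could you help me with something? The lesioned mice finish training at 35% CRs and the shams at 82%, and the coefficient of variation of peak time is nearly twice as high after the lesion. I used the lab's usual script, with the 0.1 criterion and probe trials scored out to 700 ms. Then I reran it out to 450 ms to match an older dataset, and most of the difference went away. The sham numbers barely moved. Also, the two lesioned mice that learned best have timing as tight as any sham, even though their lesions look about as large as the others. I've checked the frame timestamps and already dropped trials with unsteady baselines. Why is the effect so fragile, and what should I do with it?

Most likely the 0.1 criterion counts small random lid movements as CRs, and the long window admits more. These distort timing most when true CRs are scarce, which explains your stable shams and tight good learners. Weak CRs with ambiguous peaks, or real late CRs, are also possible.

1. Plot amplitude against peak time, looking for small, scattered events. Recompute the coefficient of variation with a threshold above them, chosen blind to group.
2. Score cue-free stretches identically. Similar late event rates indicate contamination, while an excess after the cue suggests real responses.
3. Compare groups at matched amplitudes and trial counts. If the gap closes, weak or sparse responses could explain it. Adjust mean latencies for trial amplitude too, though that won't remove scatter.
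4. Rescore using only responses starting before the usual puff time, finding peaks out to 700 ms, since stopping at 450 can clip real ones.

Unless the difference survives these checks, write it up as reduced conditioning without clear evidence of mistiming, and show both windows and thresholds.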